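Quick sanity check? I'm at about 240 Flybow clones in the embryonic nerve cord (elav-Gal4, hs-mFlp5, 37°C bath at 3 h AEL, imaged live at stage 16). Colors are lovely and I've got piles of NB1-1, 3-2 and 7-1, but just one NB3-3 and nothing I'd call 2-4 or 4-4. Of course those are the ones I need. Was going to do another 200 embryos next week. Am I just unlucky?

It's very unlikely to be luck. With about 30 neuroblasts per hemisegment, even sampling would give you roughly 24 clones from those three. Your common lineages delaminate early and your missing ones come late, so I'd pilot a later shock before another 200.

1. Heat shock timing is my first bet. Flybow recombination appears to happen once a neuroblast delaminates, rather than in the neuroectoderm, so a 3 h shock mostly misses yours. Shock a separate cohort at stage 11, about 6 to 7 h AEL at 25°C, using 30 minute collections and about 25 embryos per condition. Hold at 14.5°C for 20 hours to curb further recombination, then at 25°C for 2 hours to strengthen fluorescence. The window is approximate, so tally by lineage and move the shock toward the delamination time of any that stay scarce. Keep your 3 h clones for the early lineages. Either cohort may lack first-born cells, so identify clones by position and the remaining axon paths.

2. The clones may be too dim at stage 16, since younger neurons have had less time to accumulate fluorophore under elav-Gal4. Reimage some embryos at stage 17, or stain dissected cords. If the missing lineages appear, the problem is detection.

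3. You may be passing them over, especially if they share a color with a neighbor. Revisit your ambiguous stacks, and use Eve staining to identify the lateral EL cluster of NB3-3.

If the pilot doesn't help, switch to eagle-Gal4, which narrows the field to NB2-4, 3-3, 6-4 and 7-3, and keep the later shock. I'd start that cross now. For NB4-4, or for complete lineages, the fallback is DiI labeling of single neuroectodermal cells at the appropriate position.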